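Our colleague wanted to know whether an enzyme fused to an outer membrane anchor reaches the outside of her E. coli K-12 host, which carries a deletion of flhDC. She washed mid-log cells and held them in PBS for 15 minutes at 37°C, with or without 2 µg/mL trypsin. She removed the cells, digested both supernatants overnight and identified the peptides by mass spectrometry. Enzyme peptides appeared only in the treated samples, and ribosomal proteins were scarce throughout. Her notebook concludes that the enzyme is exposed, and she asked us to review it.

A hasty verdict would reject a sound conclusion by treating this enzyme as though it were a secreted protein.

That objection has its place. With live, flagellated cells, a soluble exported protein such as FlgM can turn up only in the trypsin sample, even when the control is digested overnight. The protease may change what is released or recovered, so subtracting the control leaves secreted proteins among the apparent surface hits.

Her host, however, lacks flhDC, the master regulator needed to build flagella and their export apparatus. That route of release is absent, and her target is tethered to the membrane. The ordinary comparison applies, and we reviewed it in five steps.

1. We confirmed that the two tubes came from the same washed suspension and shared the same time and temperature. Trypsin was the only intended difference.
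2. We checked that both cell-free supernatants received fresh trypsin for about 20 hours. Any intact fusion shed into the control therefore had a fair chance of yielding peptides.
3. We sorted the identifications into anchored, secreted and cytoplasmic proteins. The fusion belongs to the anchored group, for which cleavage from the cell is the expected source of peptides.
4. We examined ribosomal proteins and elongation factor Tu in each treatment. They were scarce, and the enzyme did not rise and fall with them, so broken cells are an unlikely source.
5. We subtracted the control identifications from the treated ones and confirmed that the enzyme remained in each independent culture.

Her conclusion stands: at least some of the enzyme is accessible from outside the cell. She needs no extra experiments on flagellar secretion. We asked only that she avoid calling regions without peptides buried, because a tightly folded region can resist trypsin while fully exposed.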